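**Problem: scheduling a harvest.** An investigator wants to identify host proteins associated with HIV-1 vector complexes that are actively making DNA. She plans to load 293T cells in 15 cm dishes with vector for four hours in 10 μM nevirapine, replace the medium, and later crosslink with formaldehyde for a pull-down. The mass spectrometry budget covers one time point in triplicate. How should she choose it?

**Analysis.** The sample will be labelled active because an inhibitor has been withdrawn, yet nothing in the readout measures activity. Such labels can be wrong. A compound that readily leaves its purified target may have effects that persist in a cell, so material collected after release may still be largely arrested.

In this design, a pull-down could yield proteins whether or not the complexes were working. A harvest scheduled from normal reverse transcription kinetics would risk presenting the partners of stalled or decaying particles as partners of active ones.

In 293T cells, cDNA synthesis remains depressed for hours after this nevirapine treatment, by an unknown mechanism. She should plan for a level or slowly climbing curve, with no wave of catch-up synthesis to aim at.

**Procedure.** The time should come from an inexpensive qPCR pilot, using the intended dishes and handling. She should compare untreated, pulsed and continuously treated cultures, all with matched medium changes, measuring early and late cDNA at washout, hourly and the following day against one untreated reference. A suitable window is one in which the pulsed curve pulls away from the continuous-drug curve with a slope near the untreated initial rise. If none appears, she should test lower doses, shorter pulses or extra washes, and confirm a restart before committing the samples.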